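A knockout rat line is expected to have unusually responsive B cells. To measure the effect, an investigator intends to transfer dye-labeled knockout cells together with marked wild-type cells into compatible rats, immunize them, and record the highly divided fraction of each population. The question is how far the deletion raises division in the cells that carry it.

Each reading reflects both a cell's genotype and its company. Imagine first a mix of wild-type littermate and reference cells, with mean readings W and Rw. Now substitute knockouts for the littermate cells. That population's reading changes by some amount a, and the reference's by b:

M = W + a, and Rm = Rw + b.

This step assumes that the host groups are otherwise alike. Subtraction gives

(M − Rm) − (W − Rw) = a − b.

Thus even a control-corrected gap equals a only if b is zero. In mice, wild-type B cells competing with HVEM-deficient cells can slow enough for b to dominate, and can also carry an affinity-improving mutation more often. That is reason to check b in rats.

Recovering the separate terms requires all four readings:

a = M − W, and b = Rm − Rw.

Therefore run both mixes concurrently in similar numbers of rats, matching reference preparation, markers, ratio, dose and immunization. Calculate intervals for a, b and a − b, using rats as replicates and experiments as blocks. Report a as the deletion's effect under competition, with b beside it.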